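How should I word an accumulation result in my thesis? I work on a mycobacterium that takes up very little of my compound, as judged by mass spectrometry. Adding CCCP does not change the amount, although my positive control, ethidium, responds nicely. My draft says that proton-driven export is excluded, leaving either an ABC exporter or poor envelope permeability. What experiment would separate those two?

You still have three possibilities. Ethidium's response does not guarantee that CCCP will reveal proton-driven export of another substrate. Nobody knows how often it fails, as the evidence is sparse. Match the assays' density and duration, and write "no detectable CCCP effect" if nothing changes.

Pick candidates across transporter families and silence each by inducible CRISPR interference for 18–24 hours, including non-targeting and same-family controls. Then fix half of every culture for an hour in 4% paraformaldehyde, which stops transport but preserves gross leaks. Check fixation with ethidium, using 2%: the CCCP response should vanish, while a known wall defect should still show.

Give both halves 20 µM compound for four hours and wash twice cold. Accumulation is pellet signal / (initial medium signal × optical density), using internal-standard-normalized signals. Divide depleted by undepleted accumulation within each half. A reproducible rise confined to live cells suggests efflux, whereas a rise in both suggests increased permeability. Metabolism-dependent uptake or breakdown undermines this comparison.

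Finally, confirm that calcein AM accumulation is unchanged, and add back guide-resistant active or inactive transporter at similar levels. For efflux, only the active one should lower accumulation.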